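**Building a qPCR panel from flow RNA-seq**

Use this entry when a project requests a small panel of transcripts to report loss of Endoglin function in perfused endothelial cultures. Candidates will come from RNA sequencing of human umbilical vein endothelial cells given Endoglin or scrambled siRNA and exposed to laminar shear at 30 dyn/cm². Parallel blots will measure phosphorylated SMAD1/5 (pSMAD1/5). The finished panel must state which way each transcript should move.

The usual shortcut is to confirm a pSMAD1/5 drop after 30 minutes in 0.2% serum and then shortlist falling BMP targets. That can point the panel backward. In 20% serum, knockdown leaves early phosphorylation without detectable change and strongly elevates it at 24 hours.

1. Perfuse with full medium (20% fetal calf serum, 50 µg/mL endothelial cell growth supplement), because the starved result does not predict the fed one.
2. Collect protein and RNA at 30 minutes and 24 hours, because the first harvest alone hides the increase. These first two steps matter most.
3. Bring long runs up to speed over 2.5 hours to help cells stay attached.
4. Verify knockdown by measuring Endoglin itself, since unchanged pSMAD1/5 does not mean the transfection failed.
5. Include 24-hour static cultures for both siRNAs, since prolonged depletion alone hasn't been ruled out as the cause. Label an increase flow-dependent only if shear amplifies it.
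6. Keep rising candidates, because knockdown increases ID3, EDN1 and SLUG under sustained high shear. Assign each marker its direction from the full-medium harvest that matches the panel's intended use.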